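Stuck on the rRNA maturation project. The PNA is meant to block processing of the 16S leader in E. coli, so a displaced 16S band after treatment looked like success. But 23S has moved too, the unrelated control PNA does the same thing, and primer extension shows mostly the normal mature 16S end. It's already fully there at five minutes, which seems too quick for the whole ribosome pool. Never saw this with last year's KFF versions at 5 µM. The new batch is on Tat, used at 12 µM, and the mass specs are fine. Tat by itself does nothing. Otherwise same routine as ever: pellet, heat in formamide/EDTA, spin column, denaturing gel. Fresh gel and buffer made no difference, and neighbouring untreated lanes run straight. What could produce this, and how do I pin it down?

I suspect the hot formamide extraction. After Tat-PNA treatment it can shift both rRNAs despite column cleanup, which mild lysozyme lysis avoids. That applies to Salmonella, so confirm it in your E. coli. The speed, the control PNA, the 23S shift and the mature 16S end all argue against blocked processing.

The mechanism is uncertain, but conjugate may stay bound to the rRNA. Tat is more cationic than KFF, you're using more, and attached PNA could stabilise binding enough to survive your denaturation when free Tat doesn't.

1. Stop treated and untreated cultures with RNAprotect Bacteria, split and pellet. Lyse half as usual and half in TE (pH 8.0) with 0.5 mg/mL lysozyme for 5 minutes at room temperature, followed by 3.5 volumes of RLT. Bring both to 60% ethanol and purify on miRNeasy columns. If lysozyme removes the shift, switch to it, rechecking with each new conjugate.

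2. If that's unclear, add conjugate to an untreated pellet with the formamide, using the full culture dose and a tenth of it. A shift shows that living cells aren't needed. Include KFF-PNA and free Tat at matched amounts to separate carrier from dose.

3. Mix conjugate with purified RNA, with and without the formamide heating, to see whether that step promotes binding.

4. Treat shifted RNA with proteinase K (200 µg/mL, 0.5% SDS, 50°C, 30 minutes), then acid phenol/chloroform. Restored mobility supports carryover, though a persistent shift doesn't exclude it, because PNA resists proteases.

If lysozyme doesn't help, wash cells in cold buffer with 0.5 M NaCl and extract with hot SDS/phenol. If the shift persists, return to KFF at 5 µM.

Your PNA may still work, since only newly made rRNA can be affected. Measure precursor against mature 16S over one or two generations by primer extension or northern blot, keeping a lysis-spiked control because bound PNA can block both reverse transcriptase and probes.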